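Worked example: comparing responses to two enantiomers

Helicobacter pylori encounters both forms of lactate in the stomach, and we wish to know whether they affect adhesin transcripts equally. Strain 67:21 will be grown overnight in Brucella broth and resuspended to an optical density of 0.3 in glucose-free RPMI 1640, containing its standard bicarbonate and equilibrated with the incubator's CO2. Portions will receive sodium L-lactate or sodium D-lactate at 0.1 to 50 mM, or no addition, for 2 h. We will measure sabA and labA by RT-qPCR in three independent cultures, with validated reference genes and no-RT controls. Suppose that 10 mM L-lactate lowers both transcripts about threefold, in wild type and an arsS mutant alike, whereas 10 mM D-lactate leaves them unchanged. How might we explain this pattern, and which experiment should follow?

I first ask what differs between these cultures besides chirality. Against the untreated sample, lactate brings extra sodium and osmolarity, and could shift pH. But the D-lactate culture receives the same sodium and an anion with the same pKa, and shows no change, so those effects should cancel. Unequal stocks could spoil that comparison, but the D stock would have to be several times too dilute, or the L stock appreciably contaminated, which is unlikely with ordinary pure salts.

Would pH still cancel if the cells consumed one isomer faster? Not exactly, and that matters because these adhesins can respond to acidity. However, RPMI's roughly 24 mM bicarbonate is equilibrated with CO2, and I would expect only a small drift in two hours. The response also survives loss of ArsS, the main acid sensor, so I set pH aside.

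Metabolism might not cancel either. Without glucose, L-lactate could be the better fuel and change transcription broadly. A threefold rise in the reference transcripts would mimic this result, but they are validated, and RPMI still supplies amino acids that H. pylori readily uses. A metabolic effect on the adhesins themselves remains possible, but that would be a mechanism for a real response.

I therefore read this as a stereoselective lowering of sabA and labA transcripts that does not require ArsS. Either something recognises L-lactate itself, or its uptake and oxidation generate the signal. H. pylori can oxidise both isomers to pyruvate through different enzymes, so a metabolic explanation needs different rates or redox consequences. I would next test an L-lactate dehydrogenase mutant and its complemented strain with 10 mM L-lactate, D-lactate or pyruvate, measuring lactate consumption alongside the transcripts. Loss of repression would implicate oxidation, especially if pyruvate still represses, whereas retained repression would favour direct sensing. The higher D-lactate doses will show whether the preference is only one of potency.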